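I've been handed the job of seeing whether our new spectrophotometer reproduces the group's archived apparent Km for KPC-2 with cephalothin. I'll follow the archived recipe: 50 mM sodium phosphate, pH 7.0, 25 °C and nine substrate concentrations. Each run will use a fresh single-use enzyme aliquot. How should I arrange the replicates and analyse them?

Repeated thawing would be most people's worry, but single-use aliquots dispose of that.

The large excess of buffer catches my eye, since abundant ingredients can disturb binding. Salty washes, for instance, can dim antibody staining of plant walls, probably by weakening attachment. Phosphate certainly competes for KPC-2, with a Ki around 7 mM, and inflates Km severalfold. For an intrinsic constant I'd want dilute HEPES with NaCl.

But it misleads only if I treat the value as buffer-independent or compare it across buffers. I'm reproducing an apparent value under its original conditions, so phosphate is the right choice.

I'll keep the recipe and run triplicate curves on three days. I'll fit each day separately, compare the mean and confidence interval with the archive, and report an apparent Km in 50 mM phosphate.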